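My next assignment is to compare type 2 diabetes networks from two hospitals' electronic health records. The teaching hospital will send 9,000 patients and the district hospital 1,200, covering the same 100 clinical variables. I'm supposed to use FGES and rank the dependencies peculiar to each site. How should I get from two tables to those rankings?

A rushed analysis would cut both tables to 1,200 and assume both rankings benefit. For teaching-only edges, full-size bootstrapping does at least as well on area under the ROC curve. So I'll bootstrap both intact and subtract district edge frequencies from teaching frequencies. For district-only edges, matching ties or wins, so I'll take district bootstrap frequencies minus those from repeated 1,200-patient teaching subsets, drawn without replacement. Whether this survives real site differences or hidden confounding is unsettled. I'll simulate similar records at these sizes and keep both schemes unless one suffices both ways.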